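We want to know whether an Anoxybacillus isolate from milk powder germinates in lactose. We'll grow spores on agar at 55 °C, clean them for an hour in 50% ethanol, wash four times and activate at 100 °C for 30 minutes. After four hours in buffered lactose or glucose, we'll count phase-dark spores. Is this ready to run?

You are applying a customary temperature step to material that has already had one harsh treatment, then assuming that it still works normally. Sensitive functions can disappear under such handling while the sample looks unchanged. Yeast biochemists meet this with the proton pump Pma1: starving the cells lowers its activity, frozen storage of their membranes lowers it again, and together they can leave nothing measurable.

Your two treatments are ethanol and boiling, and the vulnerable function is the sugar response. Losing it would leave bright, healthy-looking spores that you would record as indifferent to lactose.

In the related Geobacillus and Parageobacillus, either treatment activates spores, but ethanol followed by heat leaves germination at 5% or less, despite washing in between. For Anoxybacillus this is only a suspicion, so run a pilot first. Divide each of three independent preparations into untreated, ethanol-only, heat-only and ethanol-then-heat portions. Incubate with and without 100 mM glucose, scoring 100–150 spores at zero and four hours. If a single treatment works and the pair fails, use that treatment alone for the lactose experiment.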